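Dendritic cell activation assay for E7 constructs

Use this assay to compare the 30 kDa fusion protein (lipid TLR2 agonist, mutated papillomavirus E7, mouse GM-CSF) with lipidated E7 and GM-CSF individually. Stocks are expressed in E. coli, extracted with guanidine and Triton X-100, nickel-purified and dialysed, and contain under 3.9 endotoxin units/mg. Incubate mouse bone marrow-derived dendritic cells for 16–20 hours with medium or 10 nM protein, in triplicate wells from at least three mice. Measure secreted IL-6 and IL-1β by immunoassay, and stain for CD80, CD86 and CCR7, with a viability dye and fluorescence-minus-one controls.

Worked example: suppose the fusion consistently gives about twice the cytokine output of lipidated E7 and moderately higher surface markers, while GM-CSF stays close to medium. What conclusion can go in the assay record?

Let's start with what else goes into the well. These proteins come from E. coli, and endotoxin induces the same cytokines and markers, so we need its dose. At 10 nM, a 30 kDa protein is 0.3 micrograms per ml. With under 3.9 units per mg, we add less than 0.0012 units per ml, roughly 0.1 picograms of LPS per ml. Dendritic cells generally need tens of picograms per ml or more for a substantial response, so we are around a hundredfold short. The quiet GM-CSF wells, with protein made the same way, also argue against a contaminant common to the process.

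Next, does the advantage come from joining the parts? GM-CSF can enhance TLR-driven cytokine production while doing little alone, so a simple mixture could plausibly give a twofold gain. That limits our explanation, but leaves the measured comparison intact.

We can therefore record that, at 10 nM for 16–20 hours, the fusion activates mouse bone marrow-derived dendritic cells more strongly than either component alone, giving about twice the IL-6 and IL-1β of lipidated E7 and moderately higher CD80, CD86 and CCR7. Endotoxin is too low to account for this. To claim that the linkage itself helps, we would add an equimolar mixture of lipidated E7 and GM-CSF.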